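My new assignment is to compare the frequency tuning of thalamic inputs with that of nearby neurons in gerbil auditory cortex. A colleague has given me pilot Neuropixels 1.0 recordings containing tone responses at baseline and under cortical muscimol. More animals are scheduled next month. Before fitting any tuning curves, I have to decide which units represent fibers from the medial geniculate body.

If I accept only drug-resistant units, my input group could end up empty, with real fibers contaminating the cortical group. Silencing cortex can cost thalamic axons some four fifths of their spikes. The useful contrast is between reduced firing and virtually none.

Shape comes first. Keeping the low-amplitude clusters, I will average up to 50,000 raw spikes per unit on every channel, fix the sampling delays, and cap the plot near 5 µV. I am looking for a sharp event with a later hump that extends beyond 1 ms and 10 channels.

Then I will calculate retained fraction as drug rate over baseline rate, using only stable waveforms in thoroughly quieted tissue. Units with the hump that retain clearly more than surrounding cells become provisional inputs. Ambiguous ones enter neither group.

I am borrowing all this from mouse visual cortex, and labs disagree about it, so gerbils need their own test. Next month I will aim along layer 4 and finish with tetrodotoxin in the medial geniculate to see whether the provisional inputs fall silent.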